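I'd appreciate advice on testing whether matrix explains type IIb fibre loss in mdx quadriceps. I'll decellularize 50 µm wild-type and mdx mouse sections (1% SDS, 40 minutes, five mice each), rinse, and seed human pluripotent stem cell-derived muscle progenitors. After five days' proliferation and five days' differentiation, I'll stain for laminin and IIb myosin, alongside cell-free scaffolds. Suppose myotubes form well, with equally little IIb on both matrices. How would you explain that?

Let's put ourselves in the place of one progenitor. We have come from a pluripotent cell and resemble embryonic or fetal muscle. In our first hours we settle onto stripped mouse matrix and attach, then spend five days dividing. Residual SDS could hurt us, and extraction may have removed some bound signals, but our good myotube formation argues against serious toxicity. Lost signals would matter only if we were otherwise able to make IIb.

Now the medium changes. We leave the cell cycle, take a day or two to fuse, and start building sarcomeres from embryonic myosin, followed by perinatal and some slow myosin. No nerve gives us an adult firing pattern, and we bear little load. When the fixative arrives, we are myotubes only a few days old. We have never been adult fast fibres, so we have had no IIb identity to lose.

Would waiting help? We are also human. We carry MYH4, the IIb myosin gene, but human limb muscle makes essentially none of that protein, even in adulthood. Its fast fibres use IIa and IIx. Mouse quadriceps is rich in IIb, but sitting on its matrix is very unlikely to override our own gene regulation. Any faint staining could be antibody cross-reaction or leftover mouse myosin, which the cell-free scaffolds will help identify.

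So we would explain equally low IIb as a floor set by species and immaturity. We would expect it whether or not matrix drives IIb loss in mdx mice, and it cannot count against that hypothesis. We can confirm the cells' state with embryonic myosin staining, using intact mouse quadriceps as the IIb positive control. To test the hypothesis, we need mouse myogenic cells from fast muscle, matured until they show substantial IIb on wild-type matrix, or grafted into innervated muscle. Only then can a drop on mdx matrix be measured.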